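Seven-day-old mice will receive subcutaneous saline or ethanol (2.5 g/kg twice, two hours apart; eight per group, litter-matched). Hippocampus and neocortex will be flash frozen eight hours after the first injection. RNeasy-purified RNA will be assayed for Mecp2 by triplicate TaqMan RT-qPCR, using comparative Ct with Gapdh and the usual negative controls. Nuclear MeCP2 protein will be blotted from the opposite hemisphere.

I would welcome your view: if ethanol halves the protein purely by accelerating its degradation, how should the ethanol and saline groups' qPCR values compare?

Consider what a neuron goes through during those eight hours. Ethanol arrives within minutes, rises again after the second injection and remains high because the pup clears it slowly. Activity is suppressed, and over the next several hours vulnerable neurons activate caspases. At collection, some are dying and degrading their RNA, but most cells remain intact, and prompt freezing preserves that state. Destroying a MeCP2 protein molecule does nothing directly to the message that encoded it.

Could the Gapdh transcript shift during this time? It would have to change twofold to create or conceal a Mecp2 change as large as the protein loss. Gapdh mRNA is abundant and fairly long-lived, and dying cells tend to lose both messages, so a shift that large across the tissue in eight hours is unlikely. A drift of a few tenths of a cycle is more plausible and would matter only if you interpreted a small difference. Raw Gapdh Ct values at equal RNA input will give you a useful check.

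A surviving neuron might also respond to falling MeCP2 by making more transcript. That response would have to follow the protein loss and accumulate in enough cells within the remaining hours. A modest rise is possible, but it would be an additional regulatory effect that faster degradation does not itself predict.

Under your assumption, the ethanol and saline groups should have essentially the same Mecp2 Ct, Gapdh Ct and ΔCt within each region. That gives a ΔΔCt near zero and relative expression near 1.0, while the blot reads about 0.5. By comparison, halving the transcript would raise ΔCt by one cycle. Unchanged mRNA with halved protein would fit accelerated degradation, although those measurements alone would not distinguish it from reduced translation.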